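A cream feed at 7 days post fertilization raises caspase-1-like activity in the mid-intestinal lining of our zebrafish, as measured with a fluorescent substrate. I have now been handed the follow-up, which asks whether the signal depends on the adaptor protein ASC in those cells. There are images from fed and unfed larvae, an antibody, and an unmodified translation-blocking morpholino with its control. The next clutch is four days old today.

Most people would start by injecting fresh eggs, then turn to gavage or a cell-penetrating conjugate on finding that the effect barely lasts a week. That detour assumes that naked oligo stays outside cells or stuck in endosomes. In the mid-intestine's specialized enterocytes, however, pinocytosis delivers enough to reduce expression.

So I can use this clutch. At day 6, the larvae go into fish water containing 20 nmol of morpholino per millilitre, or 20 µM, with control oligo for their siblings. The cream follows 24 hours later, and the oligo stays in for the whole challenge. If ASC turns over slowly, I will extend exposure to roughly 48 hours.

I will map the uptake segment in separate larvae with a fluorescein-tagged oligo, then score both ASC staining and substrate signal within that region. Few targets have been tried this way, and I expect only partial loss. A weaker signal will need a second oligo, a dose series and a fluorescent microsphere feeding check. An unchanged signal could simply reflect remaining ASC.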